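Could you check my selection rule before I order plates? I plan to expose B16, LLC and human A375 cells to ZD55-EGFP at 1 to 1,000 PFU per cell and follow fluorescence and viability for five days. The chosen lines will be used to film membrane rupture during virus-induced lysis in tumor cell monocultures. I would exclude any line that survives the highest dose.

Your rule fits the experiment. You will be filming direct lysis in cultures containing only tumor cells, so a line is useful only if the virus kills it.

I would object if you were choosing tumors for an immune study. B16 shows virtually no fluorescence or death with ZD55, even at 1,000 PFU per cell, yet it makes the early viral protein E1A, and its subcutaneous tumors respond strongly to injection in immunocompetent mice. A killing screen would wrongly exclude it from that work. However, that response depends on CD8 T cells, and neither it nor E1A expression gives you a rupturing cell to film in monoculture.

Run your dose series with untreated wells for every line, and use A375 as the permissive control for the virus stock. Normalize viability to each line's own untreated wells, and confirm under the microscope that lost signal corresponds to dying cells. Choose an imaging dose from the lines that lyse, and exclude the survivors, including B16, with no extra blot or mouse work.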